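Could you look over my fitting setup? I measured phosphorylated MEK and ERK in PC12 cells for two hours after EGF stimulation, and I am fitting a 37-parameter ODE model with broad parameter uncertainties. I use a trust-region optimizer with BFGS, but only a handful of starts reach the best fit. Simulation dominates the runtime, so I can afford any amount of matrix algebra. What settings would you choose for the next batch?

Restrict each step to two directions, the gradient and the Newton direction, and minimize your quadratic model in that plane within the trust radius. Even with free algebra, solving the full subproblem exactly tends to deliver fewer good fits per gradient evaluation. BFGS curvature is approximate, and the exact step probably follows its errors more faithfully.

This does not hold for everyone, so give both solvers one set of starting points. Count runs ending within two negative log-likelihood units of the best from either, and compare those counts before and after dividing by total gradient evaluations. Keep the plane unless it clearly loses.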